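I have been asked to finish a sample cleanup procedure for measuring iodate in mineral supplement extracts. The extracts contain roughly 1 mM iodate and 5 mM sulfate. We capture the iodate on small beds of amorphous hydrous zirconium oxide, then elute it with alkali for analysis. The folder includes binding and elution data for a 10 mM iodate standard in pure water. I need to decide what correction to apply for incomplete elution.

I should determine the correction in matching extract, at our working iodate level and pH. A strong, clean standard leaves an alkali-resistant residue that largely disappears with weaker, sulfate-containing feeds, possibly through competition for the same sites. Its percentage correction would probably inflate our answers, and adding back a fixed amount per gram could inflate them enormously.

I will load fresh oxide until the outlet steadies at the inlet concentration, summing (inlet − outlet concentration) × fraction volume, with negative terms kept. After a quick rinse, I will elute with 0.1 M NaOH until release is negligible and divide released by bound. Any shortfall needs confirming as iodine on the solid. Then I will rinse, pass 0.1 M HCl until the pH matches at both ends, and repeat several times, keeping the first cycle separate. That cycle matters if we discard beds after one use.

I expect little correction on reused beds, but extracts are untested territory. I will also check recovery and breakthrough at our routine sample volume, since sulfate reduces capacity.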